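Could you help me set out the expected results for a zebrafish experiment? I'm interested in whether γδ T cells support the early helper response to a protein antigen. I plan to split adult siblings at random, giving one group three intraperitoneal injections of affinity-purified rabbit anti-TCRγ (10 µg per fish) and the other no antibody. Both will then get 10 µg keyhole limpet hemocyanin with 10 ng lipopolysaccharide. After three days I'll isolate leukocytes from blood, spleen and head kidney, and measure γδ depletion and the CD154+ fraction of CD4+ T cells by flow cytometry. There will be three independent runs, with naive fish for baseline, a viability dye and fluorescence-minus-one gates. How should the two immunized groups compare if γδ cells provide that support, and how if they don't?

Only one group receives rabbit immunoglobulin, so it is worth asking whether that alone could lower the response. Thirty micrograms in a roughly 0.5 g fish is about 60 mg/kg, well below the 1–2 g/kg used for nonspecific immunosuppression in mammals, although that comparison is loose. It is also three times the KLH mass, so antigenic competition is conceivable. However, KLH with LPS is a strong immunogen, and these amounts are unlikely to exhaust antigen uptake. Your readout also counts activated helpers of any specificity, so a response to rabbit protein would tend to add CD154+ cells. Substantial false suppression seems unlikely, though giving the controls nonimmune rabbit IgG would test it directly.

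If γδ cells provide support, the antibody-treated fish should have a lower CD154+ fraction of CD4+ cells than the immunized controls, probably still above naive fish because other antigen-presenting cells remain. If they provide no support, or it is redundant, both immunized groups should rise similarly above baseline. Either reading requires a clear control response and substantial depletion, best confirmed with a noncompeting antibody or TCR transcripts, since bound antibody can mask staining.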